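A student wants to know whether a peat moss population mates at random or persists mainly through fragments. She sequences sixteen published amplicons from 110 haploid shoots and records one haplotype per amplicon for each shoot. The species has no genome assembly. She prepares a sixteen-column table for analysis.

**Why might testing all sixteen columns mislead her?**

Some amplicons may overlap. Their shared inheritance raises the association index r̄d even under random mating, and clone correction cannot undo that.

**How can she check?**

She should align the amplicons against one another, cross-tabulate alleles, and run poppr's `pair.ia` on provisionally clone-corrected data. Exceptional pairwise association suggests linkage without proving it.

**What should she then test?**

She should retain one amplicon per suspect group, reassign genotypes, clone-correct and run `ia` with 999 permutations. Removals based only on association should be reported as a sensitivity analysis.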